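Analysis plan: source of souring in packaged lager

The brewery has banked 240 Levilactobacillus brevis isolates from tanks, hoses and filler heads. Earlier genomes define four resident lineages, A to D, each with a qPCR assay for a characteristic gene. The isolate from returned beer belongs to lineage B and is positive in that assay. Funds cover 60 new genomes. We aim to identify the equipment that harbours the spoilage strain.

An isolate will leave the investigation only after a clear assignment to A, C or D. Selecting on the B assay alone could overlook contaminated equipment, because members of one clone can differ in whether they retain a marker gene. The beer isolate's positive result does not speak for its relatives.

We will calibrate every assay with known positives and negatives at matched DNA input, placing the cycle threshold cutoff just beyond the early positive cluster. Later signals will count as unassigned, since accepting a cross-reaction could eliminate a match.

B positives remain candidates. B negatives will pass through the other assays in order of local frequency, stopping at a clear positive. Those left over will be confirmed as L. brevis and given reserved sequencing places. Remaining places go to B positives across equipment and dates, plus a few excluded isolates as checks. Genome-wide distance will determine matches, and unsequenced candidates will be reported as unresolved.

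How often this marker is lost is unknown, so we will search the reads of every lineage B genome for it.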